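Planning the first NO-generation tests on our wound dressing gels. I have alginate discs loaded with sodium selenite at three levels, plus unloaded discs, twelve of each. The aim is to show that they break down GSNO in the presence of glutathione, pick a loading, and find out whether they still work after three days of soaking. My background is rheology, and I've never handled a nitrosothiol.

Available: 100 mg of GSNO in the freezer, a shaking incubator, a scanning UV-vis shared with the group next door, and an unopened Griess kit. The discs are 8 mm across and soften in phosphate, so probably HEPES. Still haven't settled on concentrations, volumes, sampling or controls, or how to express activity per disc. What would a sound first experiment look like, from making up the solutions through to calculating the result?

I'd follow GSNO loss at 335 nm and use Griess as supporting evidence. Prepare 50 mM HEPES, pH 7.4, with 100 mM NaCl and 2 mM calcium chloride to keep the discs firm. Include 0.1 mM EDTA to suppress trace copper.

Dissolve GSNO at 3.4 mg/mL (10 mM) in cold buffer, keep it dark on ice, and check a dilution using 922 M⁻¹ cm⁻¹. Make glutathione at 3.1 mg/mL (10 mM). Prepare both daily.

Give each disc 3 mL of 0.5 mM GSNO and 1 mM glutathione, shaking in foil at 37 °C. Starting absorbance should be about 0.46. Read at 0, 2, 5, 10, 20, 40 and 60 minutes, returning the liquid each time, and scan 300 to 600 nm for selenium haze. If dissolved selenite reaches roughly 10 µM, secondary products may push the absorbance back up, making your fastest discs look weak. In that case, take the drop to the minimum as a lower bound on breakdown, and check whether the GSNO band has gone.

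Per loading, use two discs to pilot the timing, four fresh, four after three days' soaking with daily buffer changes, and two without GSNO as blanks. Include disc-free tubes, and test the soak liquid, since selenite will probably leach. Dilute final samples tenfold for Griess, with glutathione-matched standards.

Divide the initial absorbance loss per minute by 0.000922 (1 cm path) and multiply by 3 mL to get nmol/min per disc, then subtract the unloaded rate. Choose the lowest loading that retains good activity after soaking.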